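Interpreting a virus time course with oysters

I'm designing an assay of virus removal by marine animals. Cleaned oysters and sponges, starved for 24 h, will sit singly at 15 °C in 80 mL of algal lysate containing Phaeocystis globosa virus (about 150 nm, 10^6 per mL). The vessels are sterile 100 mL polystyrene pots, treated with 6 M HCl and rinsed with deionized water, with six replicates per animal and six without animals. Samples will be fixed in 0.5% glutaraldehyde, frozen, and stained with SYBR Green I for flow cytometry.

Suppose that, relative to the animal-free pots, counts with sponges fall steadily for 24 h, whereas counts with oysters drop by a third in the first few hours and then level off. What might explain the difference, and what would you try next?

Most likely, the sponges keep filtering, while the oysters remove some virus early and then close or stop pumping.

Sponge choanocytes capture submicron particles, which suits a steady decline. Oyster gills retain 150 nm particles poorly, probably catching them mainly on mucus or larger debris. An oyster in 80 mL can also quickly deplete oxygen and food and accumulate waste, all of which discourage pumping. Alternatively, it may clear only the debris-associated virus, or release virus from mucus and faeces as fast as it captures it. Sticking to the polystyrene would not explain the pattern, because the animal-free pots have the same walls and your losses are measured relative to them.

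Next, I would repeat in larger, gently aerated vessels with matching controls, recording oxygen and valve opening. At the plateau, add a few algal cells to test pumping, then move the oysters into fresh lysate. If algae go uncleared and virus removal resumes after transfer, the oysters had paused. If they keep clearing algae while virus counts stay flat, look at poor retention or release.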